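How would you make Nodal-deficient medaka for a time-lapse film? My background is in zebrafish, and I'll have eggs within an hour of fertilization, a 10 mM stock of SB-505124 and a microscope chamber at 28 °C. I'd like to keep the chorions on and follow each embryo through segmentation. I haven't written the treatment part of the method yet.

Best answer. Changing species leaves a gap in your method that habit will tend to fill, namely when treatment begins. A drug can hit the same pathway in two animals without being tolerated at the same ages, so the start needs its own justification.

With eggs so young, zebrafish practice would have you dosing at four cells. In medaka, expect that to give you a film of embryos coming apart, because SB-505124 destroys them when added before the blastula stage. No explanation has been established.

Separate the eggs with forceps and raise them in 24-well plates at 28 °C, in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Withhold the inhibitor until you can see that they are blastulae (stages 10–11, around 6–8 hours), but don't wait for gastrulation. Then add 0.75 µL of stock per mL and leave it there, giving control siblings solvent alone. The resulting 7.5 µM works with chorions on, though it isn't a proven optimum.

Take a frame every 5 minutes from about 8 to 45 hours after fertilization. Yolk, oil droplets and filaments obscure the defects at first, so wait until late segmentation to look for somite loss, severe neural malformation and, often, cyclopia.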